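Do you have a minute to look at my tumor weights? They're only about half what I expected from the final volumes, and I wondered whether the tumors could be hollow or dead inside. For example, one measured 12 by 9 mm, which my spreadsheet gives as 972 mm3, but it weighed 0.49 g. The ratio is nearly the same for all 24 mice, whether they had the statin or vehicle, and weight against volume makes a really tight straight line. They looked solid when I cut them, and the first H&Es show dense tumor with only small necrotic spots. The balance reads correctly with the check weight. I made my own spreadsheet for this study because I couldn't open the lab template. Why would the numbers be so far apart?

Your spreadsheet is missing the division by two. The usual caliper formula is length × width × width / 2, and 12 × 9 × 9 is exactly 972, the volume of a box around the tumor. Halving that gives 486 mm3, which at a tissue density of about 1 g per cm3 predicts 0.49 g, just what you weighed.

That also explains the tight line and the same ratio in both groups. Nothing here suggests hollow or dead tumors, and small necrotic spots are ordinary at this size.

Change the formula to =0.5*L*W^2, substituting your cell references and using the shorter measurement as W, then apply it to every mouse and time point. Weight in mg plotted against volume in mm3 should now have a slope close to 1.

Because every volume was doubled, fold changes, percentage growth inhibition and the p values comparing statin and vehicle volumes stay the same. Do correct any absolute volumes you've shared, and revisit anything tied to a size threshold, such as starting treatment, time to endpoint or humane limits, since the tumors were half the recorded size at those points. Your weights are good to use as they are.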